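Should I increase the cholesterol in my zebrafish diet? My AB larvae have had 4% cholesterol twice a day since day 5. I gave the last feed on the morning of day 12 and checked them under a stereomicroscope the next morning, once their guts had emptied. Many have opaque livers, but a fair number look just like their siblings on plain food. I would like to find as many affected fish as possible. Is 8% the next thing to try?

Your larvae had gone only one day without food, which is little better than scoring them fed. Opacity strengthens over two days, so you could be missing about a quarter of responders. Even 8% cholesterol leaves many fed larvae clear.

Stay at 4%, move both groups to clean, food-free water after the day 12 meal, and score about 48 hours later, on day 14. Check that the controls remain clear, since starvation alone can cause steatosis. The timing rests on limited evidence, so follow some individuals at 0, 24 and 48 hours.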